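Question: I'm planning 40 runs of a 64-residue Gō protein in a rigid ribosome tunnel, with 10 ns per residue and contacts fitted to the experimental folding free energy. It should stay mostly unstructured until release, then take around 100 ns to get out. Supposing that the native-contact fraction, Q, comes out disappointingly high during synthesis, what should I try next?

Best answer: Most people would blame overstabilization, but you have already fitted the contact energy to experiment.

I'd look at how quickly you push material into a tight space. When there's too little time for it to disperse, it collects near the inlet, and neighbours are forced into contact without any extra attraction.

Your residues arrive at a tenth of the escape time, so they may be collecting in just this way. Weakening the contacts to compensate would spoil a correctly calibrated model.

Fast growth can itself raise Q, probably by outrunning outward diffusion, and folding after release is no protection. Try 100 ns per residue next, and check it against 1,000 ns, comparing mean Q and its uncertainty at each length over your 40 runs. Keep the shortest interval that reproduces the tenfold slower profile. To probe the cause, halt some fast runs partway and let them sit for several hundred nanoseconds. If crowding is responsible, the surplus contacts should fade.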